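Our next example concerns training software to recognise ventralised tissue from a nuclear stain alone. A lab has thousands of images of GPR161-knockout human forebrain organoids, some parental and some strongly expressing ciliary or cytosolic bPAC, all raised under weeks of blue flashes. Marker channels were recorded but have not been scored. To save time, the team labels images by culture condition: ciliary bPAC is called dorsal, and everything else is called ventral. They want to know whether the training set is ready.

It is not, because many cytosolic images probably carry the wrong label. Weeks of raised cAMP counteract the ventralisation of GPR161 loss, and ciliary cyclase, cytosolic cyclase and forskolin can all supply it. The software would be taught to call rescued tissue ventral. Without proof of compartment specificity under these exact conditions, regard both illuminated cyclase lines as dorsalised, and draw candidate ventral examples from the parent. Then assign final labels from NKX2.1, NKX2.2 and PAX6 staining. That check matters because this behaviour is only lightly documented, and rescued organoids may retain ventral patches.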